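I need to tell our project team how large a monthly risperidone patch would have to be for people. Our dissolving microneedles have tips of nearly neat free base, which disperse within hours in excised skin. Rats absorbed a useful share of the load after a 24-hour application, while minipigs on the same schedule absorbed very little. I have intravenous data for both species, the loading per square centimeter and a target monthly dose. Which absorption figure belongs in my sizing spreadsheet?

Most people would take the minipig fraction, since pig skin resembles ours, and conclude that the patch must be enormous. However, that number may mainly reflect when you peeled it off. Drug-rich, poorly soluble tips can require days to release in live minipigs despite quick results elsewhere. Premature removal could inflate your calculated area tenfold or more, while the rat figure may be too optimistic.

Before sizing, run minipigs with 24-hour, 48-hour and longer applications. Check penetration, examine the tips, measure residual drug, and track plasma beyond removal. Select the earliest tolerated removal at which tips have gone, residuals have flattened and exposure continues.

For that condition, obtain F by dividing plasma curve area per loaded milligram by curve area per intravenous milligram. Then use patch area = required absorbed dose / (F × loading per square centimeter). Do not substitute the fraction missing from used patches, which is merely an upper limit.

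Present a range, and check that absorption really lasts a month. Supporting evidence is slim, and human wear time needs its own confirmation.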